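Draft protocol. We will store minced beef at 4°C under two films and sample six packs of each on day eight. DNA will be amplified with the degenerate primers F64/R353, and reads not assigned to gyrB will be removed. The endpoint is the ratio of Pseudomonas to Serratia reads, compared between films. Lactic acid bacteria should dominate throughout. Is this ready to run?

Comments. The protocol throws away part of its data before comparing organisms, which distorts a comparison whenever its members lose unequal shares. These primers also amplify the related gene parE in Firmicutes, and it supplies 60–95% of the reads for many meat species. A whole-community profile would therefore need both genes summed.

Your lactic acid bacteria will indeed be undercounted. However, Pseudomonas and Serratia are both Proteobacteria, which yield only gyrB, so neither loses reads as parE. Their percentages rise by the same factor when the total shrinks, and that factor cancels in the ratio. Run it as drafted.

1. Assign the reads and retain gyrB.
2. Divide Pseudomonas reads by Serratia reads for each pack.
3. Compare the log ratios between films, with packs as replicates.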